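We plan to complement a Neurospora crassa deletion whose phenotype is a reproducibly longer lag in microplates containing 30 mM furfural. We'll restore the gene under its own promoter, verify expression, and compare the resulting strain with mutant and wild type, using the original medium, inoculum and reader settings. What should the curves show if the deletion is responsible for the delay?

A silent construct is the obvious worry, but your expression check covers that.

Judging a fungal mutant by optical density can also be risky, because an assay may miss a defect that appears under other conditions. For unknown reasons, some Neurospora deletions are furfural-sensitive on agar yet normal in liquid. To be misled that way, however, you must use a normal liquid curve to dismiss a phenotype that liquid doesn't reveal. Yours was found in this very assay, and the mutant will be running alongside to display it.

Go ahead with microplates. Read every 15 minutes in three independent replicates, and subtract each strain's untreated lag from its treated lag. The mutant should keep its extra delay, while the complemented strain should return towards wild type.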